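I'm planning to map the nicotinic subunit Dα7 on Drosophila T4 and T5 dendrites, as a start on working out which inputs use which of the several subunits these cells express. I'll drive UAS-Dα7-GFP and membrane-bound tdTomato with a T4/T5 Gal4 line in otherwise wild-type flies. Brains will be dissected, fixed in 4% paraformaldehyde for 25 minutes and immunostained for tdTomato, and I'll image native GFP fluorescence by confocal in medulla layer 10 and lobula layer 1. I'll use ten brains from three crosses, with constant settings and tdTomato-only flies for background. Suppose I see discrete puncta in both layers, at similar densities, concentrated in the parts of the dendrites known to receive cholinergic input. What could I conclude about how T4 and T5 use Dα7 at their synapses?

We can begin with what makes a green punctum. Gal4 supplies Dα7-GFP to both cell types at a level unrelated to how much Dα7 each normally makes. Besides providing a label, it changes the pool from which pentameric receptors assemble. Abundant tagged Dα7 can compete with other subunits, or potentially form receptors on its own, and occupy anchoring sites at cholinergic synapses that normally contain little of it.

Would that be large enough to matter? These cells express several nicotinic subunits, and Gal4 expression can readily exceed native levels, so it could erase the very preferences we want to map. Finding puncta in cholinergic territory argues against random aggregation, but both normal targeting and subunit substitution predict that location. Similar densities could simply reflect a shared driver and similar densities of available cholinergic sites, even if native Dα7 use differs sharply.

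The other steps are less troubling. Paraformaldehyde dims GFP somewhat, but 25 minutes normally leaves useful signal, and both layers receive the same treatment. Membrane tdTomato and its antibodies could contribute background or bleed-through, which identically stained tdTomato-only flies will reveal. Neither effect is likely to create this compartmentalised pattern. Those controls, however, cannot tell us whether the extra Dα7 has changed receptor composition.

We can conclude that overexpressed Dα7-GFP is able to cluster in cholinergic input regions of both T4 and T5. We cannot conclude that they normally use Dα7 equally, or that any particular input uses it. For that, we should tag Dα7 at its endogenous locus, ideally conditionally in sparse T4 or T5 cells so that neighbouring neurons do not obscure the signal. We can then compare its distribution with other endogenously tagged subunits and check apposition to active zones of identified inputs, such as Mi1 and Tm3 for T4, or Tm1, Tm2, Tm4 and Tm9 for T5.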